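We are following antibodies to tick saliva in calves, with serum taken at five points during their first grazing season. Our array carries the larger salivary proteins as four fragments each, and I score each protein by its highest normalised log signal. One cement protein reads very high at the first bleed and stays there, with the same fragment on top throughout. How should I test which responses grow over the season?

That top fragment was already very bright at the first bleed. It may have plateaued or saturated, hiding rises in the other three without ever losing first place.

Before testing trends, correlate each fragment pair across bleeds within each calf, and average over pairs and calves. Be suspicious if the result is no better than for background proteins. Plot each fragment over time. If the leader stays flat while others change, score every bleed as the mean of all four log signals, leader included. If they move in parallel, keep your maximum.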